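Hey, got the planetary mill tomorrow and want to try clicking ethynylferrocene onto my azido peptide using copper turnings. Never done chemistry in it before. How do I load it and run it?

I'd start with a small, gentle run with a little liquid added, and have a regular user show you the clamping and counterweight. If the peptide is precious, rehearse on a simple azide such as a protected azido amino acid.

Use the smallest jar, ideally 12 mL zirconia or stainless steel, with about 30 to 50 matching 5 mm balls. As a starting point, add 20 to 50 mg of peptide, 1.5 equivalents of ethynylferrocene and 100 to 200 mg of turnings, freshly washed with dilute acetic acid, water and ethanol. That little material gets lost on the walls, so bulk it out with about 1 g of sodium chloride, then add 100 to 200 µL of 1:1 water and tert-butanol. You want a damp powder.

Check the seal, clamp the jar and balance it against the full loaded weight, including the lid. Run at 400 rpm in 10 minute bursts with 5 minute cooling pauses, reversing direction each time. Check a speck by LCMS after 30 minutes, then hourly, opening the cooled jar in the hood. Allow two to four hours, or longer if conversion is still rising. If it's slow, scrape down and go to 500 rpm. One equivalent of sodium ascorbate may help even with copper metal, possibly by reducing surface oxide to copper(I), but watch for peptide oxidation (+16 by LCMS). If it still stalls, add 0.2 equivalents of copper sulfate and 0.5 of sodium ascorbate. Peptides containing histidine or cysteine bind copper and may need a full equivalent, with ascorbate increased to match.

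Rinse the jar and balls with aqueous acetonitrile, filter off the metal and add EDTA to capture dissolved copper. Dilute with water, desalt on C18 and purify by HPLC. The orange colour helps you follow the product. Work up promptly, since air and acid can oxidise ferrocene to blue-green ferrocenium, though a little ascorbate usually reverses that.

If you have only a few milligrams of peptide, use copper sulfate, ascorbate and THPTA in aqueous tert-butanol in a vial instead, as you'll recover much more.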